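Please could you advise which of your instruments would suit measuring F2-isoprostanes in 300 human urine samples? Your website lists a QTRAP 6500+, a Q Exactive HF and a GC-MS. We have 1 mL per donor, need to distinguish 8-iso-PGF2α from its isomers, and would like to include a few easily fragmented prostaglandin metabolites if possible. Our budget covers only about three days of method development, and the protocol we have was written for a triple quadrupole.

We would recommend the QTRAP 6500+. Your triple quadrupole protocol should transfer with little change, and it has the sensitivity for urinary isoprostanes. The Q Exactive HF is better for finding unknown metabolites, while GC-MS requires derivatisation and mainly makes sense for matching earlier GC-MS data.

We would use the three days as follows:

1. Optimise negative-mode MRM, starting with m/z 353 to 193 for 8-iso-PGF2α and 357 to 197 for its d4 standard. Lower declustering potentials and source temperature help preserve fragile metabolites.

2. Establish the separation using a shallow C18 gradient of about 15 to 20 minutes. Several isomers share this transition, so resolution needs confirming with standards, including PGF2α and 15(R)-8-iso-PGF2α.

3. Check solid-phase extraction recovery, matrix effects and precision in pooled urine. Using 0.4 mL, with internal standard added first, leaves enough for a repeat.

Three days should cover the transfer and two or three metabolites, though not full validation. If time runs short, prioritise the isomer separation. Allow roughly another five to six instrument days for samples, calibrants and QCs.

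Please send your protocol and metabolite list so that standards can be ordered beforehand. Keep the urine at −80 °C, reserving 50 µL per donor for creatinine normalisation.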